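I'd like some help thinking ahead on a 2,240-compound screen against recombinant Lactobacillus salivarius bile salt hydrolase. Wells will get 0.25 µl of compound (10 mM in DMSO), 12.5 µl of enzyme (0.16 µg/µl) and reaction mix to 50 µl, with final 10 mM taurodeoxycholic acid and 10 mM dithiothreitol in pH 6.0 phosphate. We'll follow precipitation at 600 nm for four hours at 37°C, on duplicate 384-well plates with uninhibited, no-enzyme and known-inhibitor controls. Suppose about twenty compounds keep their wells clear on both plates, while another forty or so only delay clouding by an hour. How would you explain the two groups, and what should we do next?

Your wells will contain 50 µM compound, 0.5% DMSO, roughly 1 µM enzyme subunits and 10 mM substrate. That much DMSO is unlikely to inhibit appreciably or dissolve millimolar deoxycholic acid, and it is present in every compound well, so it cannot explain sixty exceptions. Just match it in the controls. The compounds are also too dilute to solubilise the product or shift the pH, although an occasional one might slow precipitation.

Timing matters more. Each well holds 500 nmol of substrate and 2 µg of enzyme. At a rough guess of 5 to 50 µmol per minute per milligram, that represents five to fifty minutes of work at the initial rate. Clouding begins once product exceeds what the remaining bile salt micelles can hold, so partly inhibited wells will cloud late and then catch up. If controls cloud at fifteen minutes, an extra hour implies roughly 80% inhibition, and four clear hours implies more than about 94%. Your delayed group could therefore contain good inhibitors.

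The enzyme also depends on a catalytic cysteine. Dithiothreitol, at 200 times the compound concentration, should suppress most simple thiol-reactive hits, but it could gradually destroy an inhibitor or feed peroxide production by redox cyclers. That may explain individual hits, but is unlikely to account for both groups wholesale.

I would read the twenty as mostly strong inhibitors and the forty as mostly partial inhibitors on the same potency continuum. Rank all sixty by control clouding time divided by sample clouding time, then run dose responses from fresh material, using less enzyme and measuring early taurine release by HPLC or ninhydrin with compound blanks. Add catalase and low-detergent checks for redox cycling and aggregation, and test whether compounds delay clouding in an enzyme-free deoxycholate and substrate mixture. Start with the twenty, but keep the forty in the follow-up.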